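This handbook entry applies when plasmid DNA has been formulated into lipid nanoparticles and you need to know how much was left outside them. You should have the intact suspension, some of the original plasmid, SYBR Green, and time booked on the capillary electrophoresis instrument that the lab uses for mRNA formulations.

1. Set aside the normal-polarity mRNA program. It makes free plasmid co-migrate with stained particles, hiding or inflating the free DNA.
2. Rinse the capillary with dynamic neutral coating for one minute, instead of NaOH, to suppress electroosmotic flow.
3. Run the stained sample with reversed polarity, starting at −10 kV and 0.6 psi forward pressure for a 50 µm, 40 cm capillary. This brings free DNA out well before the particles.
4. Spike in plasmid and check that the early peak grows proportionally, because evidence across formulations is limited.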